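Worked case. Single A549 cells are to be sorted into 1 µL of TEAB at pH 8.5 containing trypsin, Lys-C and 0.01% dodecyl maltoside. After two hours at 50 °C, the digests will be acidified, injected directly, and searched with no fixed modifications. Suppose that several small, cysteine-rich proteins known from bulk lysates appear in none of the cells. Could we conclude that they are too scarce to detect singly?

The inference rests on non-detection after a preparation that leaves reactive groups to themselves. An assay reports only the forms it is set to recognise, so material in another form looks the same as no material.

This mix contains nothing to open disulfides or keep cysteines reduced. Their peptides probably remain joined or oxidise, and a small protein rich in cysteine may offer few alternatives. Scarcity could therefore be blamed wrongly. A near-total lack of cysteine peptides, even from abundant proteins, would point to the preparation.

The remedy to test is reduction without alkylation. Include fresh 1 mM dithiothreitol (DTT) in the master mix, and stop digestion promptly with 3 µL of 0.5% TFA, since low pH suppresses reoxidation. Keep the plate cold and continue to search with unmodified cysteine. Because the improvement is inconsistent across laboratories, compare size-matched cells with and without DTT on one plate, in random injection order and without match-between-runs. If the proteins appear only with DTT, the preparation was hiding them. If other cysteine peptides return and these proteins do not, scarcity becomes more plausible.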